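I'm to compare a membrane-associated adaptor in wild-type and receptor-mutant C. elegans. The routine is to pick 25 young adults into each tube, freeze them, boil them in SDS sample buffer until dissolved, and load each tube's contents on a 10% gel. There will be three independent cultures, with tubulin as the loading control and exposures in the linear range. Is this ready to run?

A target that sits on membranes, compared across genotypes, makes me ask what gets left behind. Any step that removes part of a sample can skew a comparison if the target enters that part unequally. With worms homogenized without detergent, a clearing spin of just 1,000 rpm can take down so much more of such a protein in one genotype that an unchanged total looks halved.

That error needs a discarded fraction, though, and I can't find one. These animals are dissolved in SDS and the contents of the tube go into the well. Adaptor on the plasma membrane and adaptor in the cytosol end up in the same lane, so moving between them can't change the band.

It's ready. I'll load the 25 worms per lane, normalize to tubulin, and compare genotypes across the three cultures, reading a consistent difference as a difference in abundance.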